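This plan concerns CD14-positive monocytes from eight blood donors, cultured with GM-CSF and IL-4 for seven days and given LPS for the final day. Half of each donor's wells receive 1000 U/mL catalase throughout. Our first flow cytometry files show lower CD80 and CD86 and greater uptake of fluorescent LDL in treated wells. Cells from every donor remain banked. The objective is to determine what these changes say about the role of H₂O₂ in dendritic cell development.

Oxidant readings inside and outside these cells can move in opposite directions during prolonged scavenging. Medium peroxide may drop by about a third while the cellular signal rises by half or more, apparently because the cells increase production. Comparing catalase with untreated wells alone therefore cannot show that the phenotype comes from oxidant loss.

1. **Confirm scavenging.** We will measure supernatant H₂O₂ with Amplex UltraRed and peroxidase. This assay will determine whether the treatment worked, however bright the cells are.

2. **Measure the cells separately.** The same cultures will be stained with CellROX on days one and seven, since LDL uptake can shift within a day. Using median fluorescence, each donor's ratio will be (treated stained − treated unstained) / (untreated stained − untreated unstained).

3. **Test reversal as the primary analysis.** Cultures with and without catalase will each receive vehicle, the NADPH oxidase inhibitor DPI or the mitochondrial antioxidant MitoQ. We will titrate around 10 µM and 20 nM, respectively, requiring lower CellROX with preserved viability. A return of CD86 and LDL uptake toward control values, with a smaller catalase effect within donors, will implicate increased intracellular oxidants. Mimicry or enhancement will favor oxidant loss.

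4. **Look for feedback.** We will block LDL uptake with antibodies against LRP1 or the LDL receptor, then remeasure CellROX, CD80 and CD86. A falling oxidant signal would suggest that uptake helps sustain it. Antibodies will be titrated in both arms, because 10–15 µg/mL can depress these markers in controls.

5. **Check specificity.** We will include inactivated catalase, test for endotoxin, and repeat the treatment with glutathione peroxidase, whose effect may be weaker.

Evidence for the expected rise is limited, and compensation for escaping peroxide remains a hypothesis. CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins, so we will report an intracellular oxidant signal without assigning its species or source.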